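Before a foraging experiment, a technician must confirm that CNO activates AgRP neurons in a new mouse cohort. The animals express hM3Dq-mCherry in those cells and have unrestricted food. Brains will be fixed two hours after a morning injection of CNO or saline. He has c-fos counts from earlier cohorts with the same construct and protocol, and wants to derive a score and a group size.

A marker count is informative only if the receptor's pathway produces that marker. This link can fail with Gs-DREADDs in AgRP neurons, where CREB becomes phosphorylated without detectable c-fos induction. Here the receptor is hM3Dq, which couples to Gq. It mobilizes calcium, depolarizes these cells and induces c-fos, so the usual count is appropriate.

Each labelled neuron is scored as positive or negative. Dividing by the number examined removes differences in how many cells were sampled, giving F = 100 × (cells with c-fos and mCherry) / (cells with mCherry). Neurons in one brain share an injection, so each mouse supplies one F.

If F has between-mouse variance σ², the difference between two means of n mice has variance 2σ²/n. Detecting a shift Δ with 80% power at the two-sided 5% level takes about 2.8 standard errors. Allowing for small samples, this yields roughly 16(σ/Δ)² + 1 mice per group.

He can take Δ and σ from his earlier cohorts, add mCherry-only mice given CNO, and proceed with c-fos.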